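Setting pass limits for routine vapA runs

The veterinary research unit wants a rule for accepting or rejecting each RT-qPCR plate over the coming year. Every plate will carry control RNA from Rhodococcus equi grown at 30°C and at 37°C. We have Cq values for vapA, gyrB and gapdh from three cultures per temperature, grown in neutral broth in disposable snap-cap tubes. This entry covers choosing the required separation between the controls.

1. Regrow both controls in glass, including starters, before setting limits. Some plastics raise vapA at 30°C enough to cut a separation of about eight cycles to two.
2. Derive limits from independent glass cultures, expecting a normalized contrast on the order of a hundredfold. An inflated baseline would distort the rule all year.
3. Approve disposables only when several tubes per lot match glass at 30°C within replicate variation, at equal fill and shaking. Lots differ, and the evidence comes from one laboratory, so check locally and record lot numbers.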